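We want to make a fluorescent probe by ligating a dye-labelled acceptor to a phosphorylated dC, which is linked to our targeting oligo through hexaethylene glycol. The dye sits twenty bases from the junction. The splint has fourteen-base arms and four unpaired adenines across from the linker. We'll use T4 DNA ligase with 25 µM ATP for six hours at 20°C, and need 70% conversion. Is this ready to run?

A bulky dye might obstruct a ligase, but twenty bases puts yours well clear of the junction.

I would stop at the place where a flexible link lies alongside unpaired bases. Such a link has limited reach. Bases that stack firmly probably act as a strut, and a strut that is too long keeps the reacting ends apart.

Your four adenines would span about 26 Å, against a typical 19 Å for the linker. Expect only about a fifth of the oligo to be labelled, with most of your expensive acceptor wasted.

Change the splint before you start. Whatever faces the tether has to be short enough for it to cross, or able to fold out of the way, and adenines become a liability as the run lengthens. Four thymidines should give nearly 80%, and at six bases the advantage of thymidine is about fortyfold. Since you are reordering anyway, choose two thymidines, which match the linker and give around 90%. Use 3.3 µM oligo, 4 µM ligase and 1.25 equivalents each of splint and acceptor, keep your ATP as it is, and confirm conversion in a small aliquot on a denaturing gel before committing the batch.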